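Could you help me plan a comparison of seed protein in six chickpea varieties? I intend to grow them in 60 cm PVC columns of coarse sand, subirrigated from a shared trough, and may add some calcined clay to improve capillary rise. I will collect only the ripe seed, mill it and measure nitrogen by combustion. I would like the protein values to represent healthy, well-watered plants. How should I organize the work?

Start with the columns, since your protein values depend on normal seed filling.

First, fit each pipe with polyethylene tubing before adding sand, leaving the bottom open to the trough. Soybean wick-watered in sand and calcined clay is stunted and shallow-rooted in bare PVC, but healthy through seed set when sleeved. My own suspicion is that roots fare badly against the pipe surface. Chickpea might escape the problem, but I would not stake your seed supply on that.

Second, grow chickpea to maturity in your intended mix before the main sowing. I would try 60% granitic sand with 40% Safe-T-Sorb by volume, which suits soybean. Do not choose by capillary rise alone. Turface wicks well, yet leaves soybean in these columns with dead leaf spots and often kills it early.

Third, if you hope to dispense with sleeves, include about five lined and five bare columns in that pilot. Randomize them, fertilize equally, water amply, and compare final shoot mass, rooting depth and leaf health.

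Then sow the varieties in randomized blocks and assay each column's seed separately. Keep every column sleeved unless both pilot groups clearly flourish equally.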